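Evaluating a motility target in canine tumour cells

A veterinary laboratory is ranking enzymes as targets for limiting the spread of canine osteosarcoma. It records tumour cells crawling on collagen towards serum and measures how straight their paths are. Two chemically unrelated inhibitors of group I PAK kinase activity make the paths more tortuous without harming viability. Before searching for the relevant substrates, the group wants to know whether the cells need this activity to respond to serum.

Matching results from unrelated compounds argue against off-target effects, but they cannot exclude a shared, on-target gain of function. Inhibited PAK keeps binding its partners. In fibroblasts it seems to collect as a scaffold and overstimulate PI3K, producing protrusions that may override external cues. Kinase-dead PAK can do likewise. The essential question is therefore whether the defect remains when PI3K is also blocked.

Begin by examining the tumour cells themselves, since the evidence comes mainly from fibroblasts and laboratories disagree. Using the assay's dose and timing, compare inhibitor with vehicle for the ratio of phospho-AKT to total AKT. Count cortactin rings in at least 100 cells per replicate, and measure spreading, which can change without rings. A higher ratio, more rings or altered spreading may indicate excess signalling. Some cancer lines show lower phospho-AKT instead. Whether those can be rescued is unknown, but local PIP3 patches are not excluded, so proceed either way.

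Next, prepare four treatments: vehicle, PAK inhibitor, PI3K inhibitor and the combination. Start with 10 µM LY294002, bearing in mind its imperfect selectivity, and dose one hour before recording. Track each group with and without a serum gradient for equal durations, then calculate:

Persistence = net displacement / path length

Gradient response = persistence with gradient − persistence without gradient

Inspect the LY294002 group first. If it has lost its response, the test cannot answer the question. Otherwise, compare vehicle minus PAK inhibitor with LY294002 minus the combination. Use the initial readouts to establish that co-treatment removes any excess signalling, confirm continued PAK inhibition, and adjust concentrations as needed.

A restored response shows that catalysis is dispensable under PI3K inhibition, while partial restoration implicates PI3K in part of the defect. A deficit that remains despite verified suppression favours a direct requirement without establishing it. Evaluate speed and gradient alignment separately.

Where resources permit, deplete PAK1 and PAK2 with and without the drug. Depletion should weaken an effect caused by inactive PAK and should not reproduce it.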